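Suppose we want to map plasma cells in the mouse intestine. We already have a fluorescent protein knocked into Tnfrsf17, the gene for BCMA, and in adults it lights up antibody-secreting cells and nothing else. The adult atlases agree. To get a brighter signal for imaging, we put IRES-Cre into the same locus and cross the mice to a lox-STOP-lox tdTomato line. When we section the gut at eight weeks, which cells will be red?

Notice that this Cre is constitutive, so it has been recording since conception. Tnfrsf17 is briefly transcribed in 4- to 8-cell embryos, and every descendant of a recombined cell stays marked. Expect red epithelium, red muscle, indeed a red mouse. Our direct reporter couldn't warn us, because it shows only recent expression. So before predicting any driver's pattern, read its gene's expression stage by stage, from oocyte through early post-implantation development. The BCMA evidence rests on one line and one sensitive reporter, so compare your first carriers with their Cre-negative reporter littermates.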